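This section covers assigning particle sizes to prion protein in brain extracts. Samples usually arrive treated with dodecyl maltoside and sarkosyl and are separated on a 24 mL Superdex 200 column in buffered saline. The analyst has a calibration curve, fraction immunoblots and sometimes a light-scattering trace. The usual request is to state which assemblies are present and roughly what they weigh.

Confirm every size by sedimentation. Large prions can emerge near BSA, apparently because the matrix holds them until the sample's micelles arrive. Results are mixed across laboratories, so verify this for each preparation, under the usual containment.

1. Assay from before the void until well after the micelles, and label fractions only by volume. Elution order may not represent a size series.
2. Inject a blank with the sample's detergent concentration, because micelles can overwhelm protein scattering. Their concentration is approximately (total detergent − critical micelle concentration) / aggregation number. Never assign protein a mass that the blank reproduces.
3. Repeat with the solubilizing detergents in the running buffer. A move from about 13–16 mL to 9–13 mL suggests adsorption and does not establish reassembly.
4. Run the load and peak on sucrose or iodixanol velocity gradients with monomer and size standards. This step matters most because it is independent of the column. Include a gradient with detergent, and match sample density to the top layer to prevent concentration and reaggregation at an interface. Small oligomers remain near the top.
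5. Assay before and after 300 kDa ultrafiltration. A large loss supports large size but cannot prove it, because membranes also adsorb protein.
6. If a mass is needed, spin samples and standards without a gradient at several forces for one fixed time. Find the force giving a top-to-bottom supernatant concentration ratio of 0.5, fit log mass against log force for the standards, and extrapolate. Elongation and bound lipid probably lower the estimate.
7. Report the sedimentation bound when methods disagree, and always record source, stage and standards. Protease-resistant late-disease particles are mostly hundreds of kilodaltons to megadaltons, depending on the laboratory. Small oligomers can dominate early-infection or freshly amplified samples.

Mark unchecked samples "size undetermined". Add "probably large multimers" only for protease-resistant material from late-disease brain.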